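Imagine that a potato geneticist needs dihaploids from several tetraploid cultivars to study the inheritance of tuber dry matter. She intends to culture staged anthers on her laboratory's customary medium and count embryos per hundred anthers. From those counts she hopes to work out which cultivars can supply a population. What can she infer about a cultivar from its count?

Each count arises from a genotype, a microspore stage and a medium together. With stage controlled, a zero still leaves two factors entangled.

The medium can be decisive. Certain eggplant × Solanum elaeagnifolium backcrosses give only callus on standard 2,4-D/kinetin medium, yet give embryos in roughly a month on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. For potato, that complete recipe is only a candidate.

To separate medium from genotype, vary one while fixing the other. Divide anthers from the same buds between both media and handle them identically. Because an embryo can replace a callus without raising the total response, tally the two separately after one and two months. Because anther walls can also regenerate, use flow cytometry to identify plants with half the donor's nuclear DNA.

For each medium, calculate microspore-derived embryos divided by anthers plated. She should switch a cultivar if the eggplant recipe scores higher, and otherwise retain her customary medium and try regenerating its callus.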